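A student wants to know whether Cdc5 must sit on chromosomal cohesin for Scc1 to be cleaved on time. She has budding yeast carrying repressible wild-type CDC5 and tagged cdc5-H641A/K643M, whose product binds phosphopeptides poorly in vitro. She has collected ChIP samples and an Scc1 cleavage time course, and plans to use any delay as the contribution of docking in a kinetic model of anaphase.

A polo-box holds its partner through both a phosphate pincer and a peptide-binding cleft. H641A/K643M removes only the pincer, leaving roughly 50–70% of Cdc5's signal at cohesin sites. Any delay therefore reflects losing half the docked kinase or less, so the model could understate docking's contribution. Approaching zero occupancy requires altering the cleft. Repeat the time course with W517F/V518A/L530A or W517F/H641A/K643M, keeping wild-type CDC5 repressed. Before fitting, confirm that protein levels match and that (mutant − untagged)/(wild type − untagged), calculated from ChIP/input at arm cohesin sites, is near zero.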